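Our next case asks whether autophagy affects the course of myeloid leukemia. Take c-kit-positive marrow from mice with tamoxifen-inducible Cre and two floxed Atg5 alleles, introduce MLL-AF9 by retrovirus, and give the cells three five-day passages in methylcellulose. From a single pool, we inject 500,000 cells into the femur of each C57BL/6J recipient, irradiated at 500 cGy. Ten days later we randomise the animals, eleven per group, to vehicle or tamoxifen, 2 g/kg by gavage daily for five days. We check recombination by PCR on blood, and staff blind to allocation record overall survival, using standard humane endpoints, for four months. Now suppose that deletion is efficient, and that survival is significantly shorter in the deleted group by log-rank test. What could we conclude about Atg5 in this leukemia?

We are tempted to say that Atg5 restrains the leukemia, but our groups also differ in tamoxifen exposure and Cre activity. Could either shorten survival? Cre toxicity is confined to the graft, where it would tend to slow the disease and lengthen life. Tamoxifen, however, reaches the whole mouse. Usual gavage doses are roughly 100–200 mg/kg, so we are giving at least ten times that, for five days, to animals still recovering from irradiation. We should expect severe weight loss, gut and liver injury, and deaths or humane culls from the drug itself, all pushing in the observed direction.

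Randomisation and blinding cannot separate these effects, and PCR confirms only that deletion occurred. Early deaths with little leukemia at necropsy would point to poisoning. We need to repeat the experiment at a tolerated dose, adding tamoxifen-treated recipients of Cre-positive, Atg5 wild-type leukemia and measuring disease burden at death. As it stands, we cannot attribute the shorter survival to loss of Atg5.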